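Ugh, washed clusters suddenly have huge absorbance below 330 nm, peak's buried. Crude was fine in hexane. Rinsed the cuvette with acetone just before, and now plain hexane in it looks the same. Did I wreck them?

Almost certainly not. That's leftover acetone, which absorbs strongly below about 330 nm, and plain hexane showing the same thing means the clusters aren't the source.

Empty the cuvette, rinse it three or four times with hexane, cap included, and blow it dry with nitrogen. Check that fresh hexane reads flat against air before taking a new baseline, then run a fresh dilution, since the previous one is contaminated.

If the blank still absorbs, try fresh hexane and a clean pipette, and make sure the cuvette is quartz. If the blank clears but the sample doesn't, and you washed with acetone, some is probably trapped in the pellet. Dry it briefly under nitrogen and redissolve. Finishing cuvette rinses with your measurement solvent will prevent a repeat.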